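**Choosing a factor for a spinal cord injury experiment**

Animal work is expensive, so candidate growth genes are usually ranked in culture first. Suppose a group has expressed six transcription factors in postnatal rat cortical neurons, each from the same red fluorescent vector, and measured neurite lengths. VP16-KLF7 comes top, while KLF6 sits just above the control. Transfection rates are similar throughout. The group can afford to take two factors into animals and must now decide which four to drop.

Retest KLF6 without a tag before dropping it, marking cells with one part separate EGFP plasmid to four parts test plasmid. Shared vectors often attach their reporter through a 2A peptide, and KLF6-2A-mCherry can forfeit most of KLF6's growth effect while VP16-KLF7 remains effective. A ranking may therefore reflect tolerance of the vector as much as ability to promote growth. Other tagged negatives deserve the same retest.

Use CMV-driven wildtype KLF6 with its stop codon, an EBFP control in that backbone, and equal total DNA. Transfect neurons from roughly week-old pups and confirm elevated KLF6 in green cells by staining. After two to three days, measure βIII-tubulin-stained neurites in at least 200 green neurons per condition. Rank candidates on culture means from three or more litters.

Support for this penalty extends to only one configuration, so judge any linked design intended for the animals directly. Its retained activity, calculated from mean lengths as (linked − control)/(untagged − control), should be near one before surgery is scheduled.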